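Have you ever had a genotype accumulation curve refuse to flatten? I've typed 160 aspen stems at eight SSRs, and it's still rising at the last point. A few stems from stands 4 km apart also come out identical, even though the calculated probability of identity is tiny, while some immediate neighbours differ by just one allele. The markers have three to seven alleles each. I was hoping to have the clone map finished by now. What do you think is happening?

My best bet is that eight modestly variable markers can't quite separate your clones, while small scoring errors are splitting others. Both keep the curve rising.

The distant matches are probably different clones sharing a genotype. The usual probability of identity assumes unrelated individuals, and 160 stems give 12,720 pairwise comparisons. Recalculate it with one stem per genotype, using the sibling version. It also assumes independent loci, so it will be too small if two markers overlap or are tightly linked. That's less likely, but if yours are unmapped, BLAST the primers against an aspen genome and count only one of any such pair in this calculation. Sample mix-ups could also explain the matches, as could planting if the stands are managed. Suckering over 4 km is implausible.

Neighbours differing by one allele are probably one clone, with a miscall, dropout or somatic mutation, which is well known in aspen.

Check the traces, then re-extract and retype both sets of odd stems, adding four to six more variable SSRs. Differences that vanish were errors. A repeatable single difference, with everything else matching, suggests mutation. Distant pairs that separate only at the new loci confirm weak resolution, so extend those loci to all stems. Watch for three alleles too, since triploid aspens are easily miscalled as diploids.

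For the map, plot pairwise genetic distances in poppr and set the mlg.filter threshold in the gap between near-identical stems and the rest. If there's no gap, wait for the extra loci before merging. You can draft the map now, with the doubtful stems marked provisional.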